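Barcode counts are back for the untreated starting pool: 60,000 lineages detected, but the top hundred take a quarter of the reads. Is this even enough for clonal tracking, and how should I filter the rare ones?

Yes, it is probably usable for finding strongly selected clones, although the pool is skewed. Your top hundred average 0.25% of reads each, about 150 times the overall mean, but 75% of reads remain for everything else. The skew matters more for measuring depletion or the fraction of lineages that survive, because rare ones disappear by chance.

Some of the 60,000 may be sequencing errors, so I would filter in this order:

- Keep good-quality reads with the expected flanks and barcode length, and collapse UMIs if you have them.
- Match to the library whitelist, or merge sequences within one or two mismatches of a much more abundant barcode using Starcode or Bartender. Use one mismatch for short barcodes.
- Plot log counts and cut at the trough between noise and real lineages. Without a clear trough, start at 5 to 10 reads, provided you have around 100 reads per barcode on average. At much lower depth, sequence more first.
- Calculate fold changes only for lineages with roughly 20 to 50 starting reads or more. Keep rarer ones in a separate list, since a real resistant clone may start below your cutoff.

Compare the filtered total with the number of cells originally transduced, as a large excess suggests residual errors or multiple integrations.

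The best check on the skew is a second PCR from a fresh DNA aliquot. If different barcodes dominate, use more template and fewer cycles. If the same ones do, look at the plasmid library, which distinguishes uneven starting material from clonal expansion. I would rebuild only if too few lineages remain for your expected survivor frequency, or the top clones keep taking over without treatment.

For the experiment, seed at least three replicates with matched vehicle controls. Aim for 300 to 500 cells per lineage on average, or 18 to 30 million each, so that the smaller clones are represented.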